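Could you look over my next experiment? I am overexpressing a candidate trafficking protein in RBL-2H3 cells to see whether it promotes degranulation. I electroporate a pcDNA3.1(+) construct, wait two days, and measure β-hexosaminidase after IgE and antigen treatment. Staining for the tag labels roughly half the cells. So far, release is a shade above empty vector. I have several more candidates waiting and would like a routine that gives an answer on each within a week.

Your unlabelled cells contribute enzyme to every well, cutting the apparent effect roughly in half. More replicates will not remove that dilution. You can remove most of it with just one day of G418, which can leave close to 90% of survivors expressing the construct.

1. Verify that all plasmids have a mammalian neomycin-resistance cassette, as standard pcDNA3.1(+) does. Include empty vector and a known enhancer such as Munc13-4.
2. Grow at least double your usual cell number. Electroporate about 6 million cells in 600 µl DMEM with 25–50 µg DNA, initially at 250 V and 950 µF.
3. Allow 24 hours of recovery in complete medium without the drug.
4. Apply 0.6 mg/ml G418 from hour 24 to hour 48. This is the step that matters most. Treat the empty-vector cells identically, or a drug effect could pass for an effect of your protein.
5. Rinse off dead cells, replate equal viable numbers, and sensitize with IgE. You can sensitize during selection if you pilot that overlap first.
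6. Stimulate with antigen, keeping unstimulated wells for every construct. Calculate release from enzyme activities as supernatant/(supernatant + lysate).

Before committing your candidates, rehearse with an EGFP plasmid carrying the same resistance. The evidence comes from a single laboratory, line and dose, and the reason for the speed is unknown. At 48 hours, measure the green fraction of live cells by flow cytometry in untreated (p) and treated (q) dishes. Relative yield should be about p/q if positive cells are unharmed, so budget for losing around half, and count to confirm. If purity disappoints, titrate the drug within the same window. A lower starting efficiency will probably mean lower final purity.

Finally, blot for increased transgene product per microgram of lysate, and check that selected controls respond to antigen with low spontaneous release, typically under 3%. Drop a candidate only when the known enhancer has worked alongside it.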